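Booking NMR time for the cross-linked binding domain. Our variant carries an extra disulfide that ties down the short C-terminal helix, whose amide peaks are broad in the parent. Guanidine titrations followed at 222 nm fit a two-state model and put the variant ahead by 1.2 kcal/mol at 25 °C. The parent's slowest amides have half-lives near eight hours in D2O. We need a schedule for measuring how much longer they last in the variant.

1. Plan for nearly unchanged core rates, treating the predicted eightfold slowing as a likely ceiling. Broad peaks suggest a labile helix, and anchoring it can shift CD curves while barely affecting core opening.
2. Sample both proteins densely from 2 to 24 hours, because resolving small differences takes about 5% rate precision.
3. Record early one-dimensional spectra, since amides near the disulfide may change more.
4. Add a few points over the following week. Evidence for this expectation is thin, and these will catch a large effect.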